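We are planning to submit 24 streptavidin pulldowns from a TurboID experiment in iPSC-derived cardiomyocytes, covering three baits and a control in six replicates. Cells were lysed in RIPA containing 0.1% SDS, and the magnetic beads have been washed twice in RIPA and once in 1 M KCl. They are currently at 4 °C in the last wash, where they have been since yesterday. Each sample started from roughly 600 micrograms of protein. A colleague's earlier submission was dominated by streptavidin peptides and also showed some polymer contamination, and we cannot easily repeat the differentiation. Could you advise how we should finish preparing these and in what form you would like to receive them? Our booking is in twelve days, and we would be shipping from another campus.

Please finish the washes today and freeze the beads, rather than leaving them at 4 °C for twelve days. A night in KCl should do no harm. I would send washed beads on dry ice for on-bead digestion, treating all 24 identically.

1. Wash with 1 mL each of 0.1 M sodium carbonate and then 2 M urea in 10 mM Tris, pH 8, keeping both to about ten seconds.

2. Omit any final RIPA washes, since its NP-40 or Triton is the likeliest source of polymer. Instead, wash four or five times in 1 mL of 50 mM ammonium bicarbonate.

3. Move the beads to fresh low-binding tubes at the first and last of those washes, as detergent clings to plastic. Use fresh MS-grade solutions, and avoid detergent-washed glassware and Parafilm.

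4. Remove the liquid, snap-freeze and store at -80 °C.

5. Ship early in the week, a few days before the booking, with a sample sheet giving bait, replicate, differentiation batch, bead type and volume, and buffer history.

Streptavidin peptides mostly come from prolonged digestion on the beads or harsh elution, so please don't boil them. I would digest briefly, using about 0.4 micrograms of trypsin in 80 microlitres of 2 M urea, 50 mM Tris, pH 8, and 1 mM DTT for one hour at 25 °C. The supernatant is then taken off the beads, reduced, alkylated, digested overnight with another 0.5 micrograms and desalted on C18.

If you do this routinely, you could digest now and send dried peptides, which travel better. Keep the beads frozen afterwards as a fallback. Protease-resistant beads are worth considering next time, but cannot help samples already bound.

Please flag your colleague's problem on the submission and request a small test injection first. If polymer appears, C18 will not remove it, but SCX or SP2 cleanup can be done before the remaining samples are run.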